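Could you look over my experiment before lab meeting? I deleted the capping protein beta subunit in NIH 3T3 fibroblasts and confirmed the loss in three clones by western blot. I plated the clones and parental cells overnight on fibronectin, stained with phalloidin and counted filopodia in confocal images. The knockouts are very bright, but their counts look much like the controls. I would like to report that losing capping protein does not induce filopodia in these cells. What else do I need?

Repeat the comparison on bare glass and poly-L-lysine before reporting that. On fibronectin, these knockouts can build excess stress fibers and focal adhesions with no extra filopodia, yet form many filopodia where they adhere poorly. Counting more cells on fibronectin cannot reveal this.

1. Prepare uncoated, poly-L-lysine and fibronectin coverslips. Try 0.01% poly-L-lysine for 30 minutes, followed by water rinses, and use fibronectin at 20 µg/mL for one hour.
2. Seed parental cells and all three clones sparsely on each, keeping serum constant.
3. Pilot 3, 6 and 18 hours. Choose the earliest time when every line has attached and parental spreading is stable.
4. Fix gently in prewarmed 4% paraformaldehyde for 20 minutes, stain with phalloidin and collect unsaturated stacks.
5. Subtract parental from knockout filopodia counts and lengths within each surface, then compare those differences.

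Also stain for vinculin, since enlarged adhesions alongside dense stress fibers suggest masking. Film the loosely attached cells to exclude retraction fibers. The size of the increase on weak surfaces is not established, so measure it, and name the substrate in every conclusion.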